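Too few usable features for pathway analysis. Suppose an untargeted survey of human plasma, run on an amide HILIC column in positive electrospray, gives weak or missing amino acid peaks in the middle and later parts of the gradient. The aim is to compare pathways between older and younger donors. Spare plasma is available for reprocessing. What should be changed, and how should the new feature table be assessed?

Plasma sodium travels through the column as a band and suppresses the ionization of compounds emerging with it, sometimes almost completely. Metabolites can then go missing from pathway maps despite being present.

Reprocess with cation-exchange cleanup. Add 300 µL of cold acetonitrile to 100 µL of plasma and centrifuge. Collect the supernatant's flow-through from a 30 mg Oasis MCX cartridge conditioned with methanol and water. Add to it successive eluates of 500 µL of methanol and 500 µL of 1:1 methanol:water, each with 0.0125% ammonium hydroxide. Dry, then redissolve in 100 µL of 90% acetonitrile. Exclude plasticizers using an extraction blank.

Do not score the new table by whether adducts disappear. Most amino acids eluting after sodium will have higher [M+2Na−H]⁺ areas, probably because suppression eases. Judge desalting by the cluster at m/z 226.95, which falls more than tenfold, and inspect absolute protonated and adduct areas separately.

Take compounds the cleanup lowers, including choline, 1-methylnicotinamide and arginine, from the precipitation-only runs. For metabolites that gain, build the pathway comparison on the cleaned extracts.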